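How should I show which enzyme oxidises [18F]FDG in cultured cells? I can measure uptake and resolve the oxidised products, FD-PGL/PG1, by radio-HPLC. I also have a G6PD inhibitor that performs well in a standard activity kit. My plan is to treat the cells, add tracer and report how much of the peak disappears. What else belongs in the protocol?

Assign the enzyme by silencing G6PD and H6PD individually in intact cells, and retest your inhibitor on FDG-6-phosphate. Your kit uses glucose-6-phosphate, so it cannot tell you which way the tracer peak will move. With DHEA or G6PDi-1, uptake and FD-PGL/PG1 may actually climb, even where silencing G6PD removes most of the peak and silencing H6PD does little.

Allow roughly 72 hours for knockdown, choosing the time from blots of both proteins. Give tracer for an hour in 1 g/L glucose. Express FD-PGL/PG1 as a share of all peaks reaching five times background, then multiply by uptake per cell for an amount. You need a drop relative to control cells before naming either enzyme.

For the inhibitor, set up four lysate reactions, giving each substrate at 30 mM with either drug or vehicle. Add 0.6 mM NADP+ and follow absorbance at 340 nm. A flat baseline with FDG-6-phosphate doesn't exclude G6PD in living cells.

Findings vary between labs, so run drugs and knockdowns side by side to see what holds for you.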